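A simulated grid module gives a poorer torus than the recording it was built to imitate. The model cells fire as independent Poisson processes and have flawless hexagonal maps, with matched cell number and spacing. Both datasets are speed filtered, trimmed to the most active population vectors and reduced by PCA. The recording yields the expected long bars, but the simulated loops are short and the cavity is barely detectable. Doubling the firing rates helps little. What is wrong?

My best bet is the selection of the most active vectors, which favours recordings. There, high activity probably marks peaks of shared oscillations, when patterns are most reliable. In independent Poisson cells it largely marks chance excess spikes, so selecting it concentrates noise, even at higher rates.

Run both datasets with the most active vectors and an equally large random selection, say 15,000 each, over about 20 simulations and draws. Expect random sampling to strengthen the simulated torus and weaken the recorded one.

To test the mechanism, which is less certain, multiply all model rates by one shared, rectified sum of cosines, scaled to average one. Use your spike spectra's peaks, typically near 4 and 8 Hz. This control should respond to selection like the recording.

If the model stays poor, plot the retained samples' true toroidal phases and try the noiseless rates.

1. If the retained phases are patchy, space the cells' phases evenly over the unit cell.
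2. If noiseless rates fail under both selections, check the geometry. Cells need a common orientation, realistic field widths and a trajectory covering the unit cell, so reuse the animal's path. Keep at least six principal components.
3. If only the spiking version fails, try tenfold rates or wider smoothing under random selection to confirm that noise is limiting. Then add bursting.

If the gap persists, simulate from each recorded cell's rate map, multiplied by the recorded population's gain over time, and remove ingredients one at a time. Report every dataset under both selections, including any reversal in ranking, because neither rule is neutral.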